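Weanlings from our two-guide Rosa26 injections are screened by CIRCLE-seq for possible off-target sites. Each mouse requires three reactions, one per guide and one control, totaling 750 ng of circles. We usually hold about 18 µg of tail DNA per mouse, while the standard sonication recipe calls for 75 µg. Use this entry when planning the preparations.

1. Try enzymatic fragmentation before resampling any mouse, because it may yield several times more circles per microgram than sonication.
2. Transfer 3.5–4 µg into EDTA-free buffer, since EDTA inhibits the digestion.
3. Digest to a 300 bp average, timing it on matching spare DNA to avoid wasting sample, and make circles normally.
4. Divide circle mass by input mass to obtain your own recovery, as the improvement has had little independent checking.
5. Divide 750 ng by that recovery. Take more tissue only if you hold less DNA than this, because otherwise the existing biopsy covers all three reactions.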